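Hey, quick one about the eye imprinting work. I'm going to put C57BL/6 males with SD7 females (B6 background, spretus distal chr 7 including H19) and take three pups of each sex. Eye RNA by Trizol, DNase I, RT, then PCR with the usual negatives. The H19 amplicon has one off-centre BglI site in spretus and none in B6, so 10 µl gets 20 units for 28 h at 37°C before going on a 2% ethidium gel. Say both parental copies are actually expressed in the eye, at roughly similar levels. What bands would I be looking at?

Each pup inherits its spretus H19 allele from the SD7 mother and its B6 allele from the father. BglI should cut the maternal product into two unequal pieces and leave the paternal product intact.

The pattern would mislead if the enzyme cut both products or neither. Cutting B6 would require substantial star activity, since it has no site, and that is unlikely in the recommended buffer with glycerol at or below 5%, even over a long incubation. Complete failure is also unlikely with 20 units on 10 µl of PCR product. A little undigested spretus product could mimic weak paternal expression, but mimicking equal expression would require much of it to survive. Digesting pure SD7 and B6 products alongside would confirm both behaviours.

Heteroduplexes are the other consideration. Late in PCR, B6 and spretus strands can reanneal with each other, leaving a mismatched site that resists cutting however long the digest runs. With equal alleles and completely random reannealing, only a quarter of the duplexes would be cut, rather than half. This could noticeably brighten the top band, but it would not remove the smaller ones, and it cannot create an uncut band when only the maternal allele is expressed.

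The expected result is three bands in both sexes: the full-length paternal B6 product and two smaller maternal spretus fragments whose lengths add up to it. The uncut band should be brightest and the shortest fragment faintest, because ethidium staining follows DNA mass and any heteroduplexes run at the top. The intensities therefore should not be read as an exact allelic ratio. Normal maternal-only expression would give just the two smaller bands, and the negatives should be blank.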